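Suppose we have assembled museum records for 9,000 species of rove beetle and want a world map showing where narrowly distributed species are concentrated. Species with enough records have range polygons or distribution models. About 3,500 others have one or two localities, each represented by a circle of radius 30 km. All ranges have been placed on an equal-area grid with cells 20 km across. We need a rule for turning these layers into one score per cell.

Begin with how a range gets into the database. A collector visits a forest and catches a beetle that may occupy 100,000 km². Nobody samples the rest of its range, so its mapped area A is one circle, or 2,827 km². The customary weight, 1/A, is then 35 times too large at that forest. The same visit yields other such beetles, their circles coincide, and the collecting site becomes an apparent center of endemism.

The error spans the gap between the circle and the plausible true range, so the correction must act on that larger scale. Flooring A at two circle areas still leaves an 18-fold excess. We need a weight that changes slowly across tens of thousands of square kilometers but approaches 1/A for large ranges. The function w = 1/(A + c) does this. With c = 60,000 km², the excess falls to 2.5, while the beetle still outweighs a species covering a million km² by 17 times.

This argument gives only the scale of c. The starting value rests on visual judgment and has not been validated against true ranges, so it needs tuning.

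1. Keep all species, sum w in each cell, and mark the top 10% of land area.

2. Repeat for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Closely spaced small constants can all share the same artifacts.

3. Take the smallest c at which circle-sized specks largely fade and small, well-documented centers persist. Excessive damping approaches plain richness. Report centers that depend on the choice.

4. Compare the result with smoothed record density. To estimate remaining bias, fit a random forest predicting log rarity from density, climate, elevation, realm and rarity in better-known groups, tuned by spatial cross-validation. Predict with density at its maximum everywhere, note which centers drop out, and treat new ones as survey targets.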